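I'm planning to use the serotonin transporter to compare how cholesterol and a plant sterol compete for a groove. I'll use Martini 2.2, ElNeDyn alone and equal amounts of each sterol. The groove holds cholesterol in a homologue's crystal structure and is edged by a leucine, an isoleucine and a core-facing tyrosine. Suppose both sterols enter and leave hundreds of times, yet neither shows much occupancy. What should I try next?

Longer runs are the standard suggestion, but hundreds of exchanges make slow sterol arrival an unlikely explanation.

Both of your measurements rely on one pocket, whose walls are only partly held in place. When an unsupported part shifts, every probe meets the same altered pocket, and more sampling just describes it more precisely. ElNeDyn links backbone beads, so your tyrosine can turn into the bilayer without disturbing backbone RMSD. Such a turn can considerably change cholesterol binding in this family. If it blocks entry, you would wrongly decide that the groove has little use for either sterol.

Go back to the trajectories and compare the lining side chains with the atomistic structure. Sort frames into native and flipped orientations, and calculate each sterol's occupancy in both sets. Check whether experimental structures and atomistic simulations consistently keep the ring inward. If they do, and the flip changes occupancy or leaves too few native frames to judge, rerun from the correct orientation with an internal distance restraint maintained throughout production. Use the same restraint for both sterols, tuned to reproduce orientation. If the groove was intact all along, leave it alone, since the weak binding may be real.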